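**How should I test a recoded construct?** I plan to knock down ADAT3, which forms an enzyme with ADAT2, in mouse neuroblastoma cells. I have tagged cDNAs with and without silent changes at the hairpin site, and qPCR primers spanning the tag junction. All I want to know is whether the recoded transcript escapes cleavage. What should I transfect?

**Best answer:** Endogenous message won't confuse the measurement, since your primers need the tag.

You would be supplying one member of a protein pair, and such a protein can fail to work, probably because it finds too little partner to keep it soluble. In cortical migration rescues, ADAT3 fails unless ADAT2 is added too, which can make a specific hairpin look off-target.

That error, however, requires a readout that depends on working protein. You are counting transcripts. Your ADAT3 may well aggregate, but that won't determine whether the hairpin recognises its message.

So transfect each ADAT3 cDNA with either the hairpin or a non-targeting control, with no ADAT2 plasmid. Harvest after about two days, treat the RNA with DNase, and include reactions without reverse transcriptase. If the original transcript falls while the recoded one holds steady, your construct is resistant.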